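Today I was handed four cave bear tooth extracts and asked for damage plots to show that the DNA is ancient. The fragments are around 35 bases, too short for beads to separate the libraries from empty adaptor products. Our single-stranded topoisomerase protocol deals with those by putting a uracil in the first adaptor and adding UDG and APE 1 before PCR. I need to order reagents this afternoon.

My evidence is itself uracil, so those enzymes threaten it. Copying first won't guarantee protection, since the copy is only completed after digestion. I could lose 3′ C-to-T with no warning from yield, mapping or 5′ damage.

I'll order the adaptor HPLC-purified and 5′-phosphorylated, swapping its uracil for an abasic dSpacer. I'll skip both enzymes and use uracil-tolerant polymerases. Because dSpacer controls dimers less well at tiny inputs, I'll run dilutions and a blank. Support for this is thin, so I'll sequence shallowly first and look for C-to-T at both ends.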